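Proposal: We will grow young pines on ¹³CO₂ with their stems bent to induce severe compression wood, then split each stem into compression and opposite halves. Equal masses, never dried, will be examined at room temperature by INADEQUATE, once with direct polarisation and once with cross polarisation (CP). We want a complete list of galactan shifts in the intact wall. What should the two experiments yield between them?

Review: These experiments look complementary, but they differ only in how the signal is generated. Both read it out as a trail of bonded carbon pairs. Any assignment built link by link stops where two links can't be told apart, and static disorder causes just that by widening every line. Exciting the rigid fraction more efficiently does nothing to narrow it.

In compression wood, galactan has little mobility and considerable disorder, even in undried tissue. Direct polarisation will therefore show no sharp galactose trail, and CP will show broad signals running into cellulose. Together they will give mainly backbone C3 and C4 and some terminal C4 and C5, leaving the list unfinished.

Keep both samples, but record CP proton-driven spin diffusion, which displays a whole residue from one recognisable carbon. Mix for 30 ms, since 400 ms would draw in neighbouring polymers. Extract C4 slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. From each compression slice subtract k times the opposite slice, starting with the k that cancels cellulose at 89 ppm. Report the peaks that hold their positions as k changes.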